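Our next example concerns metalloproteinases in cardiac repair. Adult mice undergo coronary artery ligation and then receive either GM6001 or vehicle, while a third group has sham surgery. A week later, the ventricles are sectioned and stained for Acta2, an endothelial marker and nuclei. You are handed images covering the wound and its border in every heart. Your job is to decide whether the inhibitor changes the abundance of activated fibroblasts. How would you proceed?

You may remember that Acta2 misleads in resected adult zebrafish hearts. There, fibroblasts turn on postnb and fn1a/b without detectably raising acta2, and the additional interstitial Acta2+ cells that appear with GM6001 lack a col1a2 fibroblast reporter. In those fish, counting the stained cells cannot tell you about fibroblast activation.

Our animals, however, are adult mice. Fibroblasts in injured adult mammalian hearts do induce Acta2, so the conventional count is appropriate, even though the drug is the same.

Code the images so that you cannot tell the groups apart, and choose comparable fields in the infarct and border zone. Use the smooth muscle of arteries to confirm that the stain worked, then exclude cells in vessel walls. Apply one threshold throughout, count the interstitial Acta2+ cells, and divide by the tissue area examined. Average the fields to obtain one value per mouse, and compare inhibitor with vehicle, using the shams as your baseline. You can report the result as myofibroblast density.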